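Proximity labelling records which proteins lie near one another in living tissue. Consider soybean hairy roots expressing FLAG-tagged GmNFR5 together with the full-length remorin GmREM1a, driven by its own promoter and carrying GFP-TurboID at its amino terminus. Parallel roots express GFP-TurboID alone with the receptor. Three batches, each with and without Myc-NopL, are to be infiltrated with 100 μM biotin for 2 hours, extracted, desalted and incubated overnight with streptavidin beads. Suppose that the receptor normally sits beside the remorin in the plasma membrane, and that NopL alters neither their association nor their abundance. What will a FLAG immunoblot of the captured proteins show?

Let's follow the biotin. TurboID makes a short-lived activated biotin that reacts with lysines within roughly ten nanometres. Our remorin sits on the inner face of the plasma membrane, and the receptor offers a cytoplasmic kinase domain on that same face. Two hours at 100 μM should give ample labelling, and desalting removes free biotin that would compete for the beads. The label is covalent, so the proteins needn't stay together overnight, provided our extraction solubilises the receptor.

Could the bulky tag send the remorin somewhere else? To lose our signal, we would have to displace most of the fusion from the receptor's neighbourhood. Remorins attach through their carboxy-terminal anchor and oligomerise through the adjacent coiled coil. We have kept both and put the tag on the flexible amino terminus, which generally tolerates fluorescent proteins. The native promoter also limits overexpression. Serious mistargeting is therefore unlikely, and a look at the GFP will confirm that the fusion is at the membrane.

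We should also ask whether free GFP-TurboID could label the receptor just as well. It can reach the kinase domain from the cytosol, so some background is plausible. However, it is spread through the cytosol and nucleus, whereas the fusion is held beside its target. It would probably need to be in large excess to erase that advantage, which we would see by blotting the inputs for GFP.

So we expect a clear FLAG band at the size of tagged GmNFR5 in the captured material from the remorin fusion roots, and a faint or absent band from the GFP-TurboID controls. Relative to input, the band should be about equally strong with and without Myc-NopL across all three batches, since NopL changes neither proximity nor abundance. That pattern shows that the proteins are neighbours, without establishing direct binding.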